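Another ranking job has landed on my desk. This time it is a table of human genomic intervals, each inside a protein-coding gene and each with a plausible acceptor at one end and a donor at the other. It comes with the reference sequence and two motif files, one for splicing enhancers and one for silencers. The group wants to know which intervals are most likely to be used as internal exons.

Real exons usually carry more enhancers and fewer silencers than the introns beside them, while most pseudo-exons blend in. Scoring intervals alone would discard that distinction, hurting silencers most.

So I'll shave three bases off both ends and fetch 100 intronic bases per side, offset by 20 at the acceptor and 6 at the donor. For each file, I need the proportion of sense-strand positions covered inside and across both flanks. I'll subtract flank coverage from inside coverage and divide by whichever is larger, recording zero if both are empty.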